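Tethering enzymes to yeast oil droplets is supposed to boost a pathway by keeping its parts close. I've been reading that tethering several can give less product than tethering the best one, probably because they jostle for surface. What I take from this is that adding members to a fixed space can change how each performs.

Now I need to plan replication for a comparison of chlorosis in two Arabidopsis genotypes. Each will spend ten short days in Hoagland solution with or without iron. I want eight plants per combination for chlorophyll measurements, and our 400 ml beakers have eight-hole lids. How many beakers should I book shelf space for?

Four would hold everything, but I'd be raising numbers within a fixed allowance, and so cutting each individual's portion. My plants correspond to the enzymes, and their dissolved manganese and zinc to the droplet surface. Those metals come in through the iron-scavenging system and probably drive some of the yellowing. Full lids would give milder chlorosis, which might hide a difference between genotypes.

Since crowded plants stay greener, my replicates must come from extra containers. I'll book space for thirty-two beakers, with one plant per 400 ml, controls included. Manganese and zinc stay at normal Hoagland strength, and every beaker gets the same renewal schedule. If they won't fit, I'll run two balanced batches of sixteen.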